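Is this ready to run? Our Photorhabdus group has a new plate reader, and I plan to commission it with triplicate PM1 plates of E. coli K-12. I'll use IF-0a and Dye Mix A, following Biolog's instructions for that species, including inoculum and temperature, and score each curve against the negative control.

Yes, once one resemblance is dealt with. You are trusting a stock fluid in every well, and a background that suppresses the organism can make a whole plate falsely negative. That matters in your group, because IF-0a reportedly inhibits Photorhabdus growth and respiration, for unknown reasons, and tested strains couldn't use inorganic nitrogen. Those cells call for ammonium-free M9, with a little Casamino Acids for carbon plates or mannose for nitrogen plates.

The problem requires a susceptible organism, however, and you are loading K-12. It uses ammonium readily, and the standard protocol is well established for it. Keep IF-0a, prepare the inoculum as directed, and run your three plates as planned.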